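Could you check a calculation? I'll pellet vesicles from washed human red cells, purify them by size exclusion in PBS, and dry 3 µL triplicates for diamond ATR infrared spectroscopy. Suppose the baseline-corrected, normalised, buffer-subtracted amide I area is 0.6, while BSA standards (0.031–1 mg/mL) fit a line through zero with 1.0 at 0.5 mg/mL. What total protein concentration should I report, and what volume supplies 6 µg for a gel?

I start with what amide I measures, which is mostly the carbonyl stretch of peptide bonds. Their number per gram is similar across proteins, and integrating the band reduces differences due to secondary structure, so BSA is a reasonable standard for haemoglobin and red cell membrane proteins.

What else could absorb there? Lipid ester carbonyls lie near 1740 cm⁻¹, largely clear of the band, but sphingomyelin has an amide that overlaps it. That is one amide per roughly 750 Da, against one per 110 Da in protein. Even with as much lipid as protein, and a fifth of it sphingomyelin, I estimate only about 3% extra signal. Water also absorbs near 1640 cm⁻¹, but drying and buffer subtraction should leave little. With no protein present, I would expect a small fraction of your 0.6.

Could the film hide signal? ATR probes only the first micrometre or so, and 3 µL of PBS leaves roughly 30 µg of salt beside about 1 µg of protein. Salt therefore shapes the deposit, but with standards dried from the same volume of PBS, that effect is shared. Your linear calibration also argues against saturation, and the sample lies well inside its range.

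I also wonder about free haemoglobin, which would give amide I even without vesicles. Size exclusion should remove most of it, while haemoglobin inside the vesicles properly counts. Any remainder is still protein that goes onto the gel, so it does not invalidate a total protein figure.

I get 0.6 × 0.5 mg/mL ÷ 1.0, so I would report 0.30 mg/mL total protein, as BSA equivalents, in the measured fraction. That is 0.30 µg/µL, so 6 µg requires 20 µL before adding sample buffer.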